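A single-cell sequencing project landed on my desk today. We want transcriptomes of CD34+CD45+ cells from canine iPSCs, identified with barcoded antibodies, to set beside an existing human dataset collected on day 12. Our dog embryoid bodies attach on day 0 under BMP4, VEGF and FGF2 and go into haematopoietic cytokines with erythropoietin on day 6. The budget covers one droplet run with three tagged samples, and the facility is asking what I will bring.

Matching the human date looks tidy, but I would probably be sequencing the aftermath. Under this protocol, dog double positives are clearest on days 6–7, just as cells begin rounding off and the medium changes. They can be missing two days later, while erythroid floaters pile up. Deeper sequencing would not bring them back.

My three tags will therefore go to days 6, 7 and 8, with day 7 the priority. I will start the platings on consecutive days so that all are ready together, and prepare spare wells for numbers. Each sample will include the floating cells, with those saved from the switch, plus the gently dissociated layer, in case progenitors are still attached.

I am relying on one protocol and apparently one line, so a cheap daily CD34/CD45 stain across days 5–9 comes first.

I will align dog and human cells by stage and colony potential. Ours are likely to be primitive-like, and I cannot credit differences to species when the protocols may differ too.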